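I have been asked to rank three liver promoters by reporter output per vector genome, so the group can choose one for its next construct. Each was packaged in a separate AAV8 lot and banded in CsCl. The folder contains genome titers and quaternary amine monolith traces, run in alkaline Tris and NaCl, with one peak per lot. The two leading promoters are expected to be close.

Before crediting a small difference to a promoter, I need to know that the capsids deliver comparably. These traces cannot tell me, because the buffers lacked magnesium. Full particles with exposed VP1 N-termini largely coelute with normal ones under those conditions, and density banding retains both. Their share could vary among my lots.

I will repolish each lot at pH 9.0 with 10 mM MgCl₂ in both buffers, running to about 250 mM NaCl. I cannot count on the familiar 2 mM for AAV8. I will keep the main full peak, leave out the one following it, neutralize immediately, and retiter. Then I can compare promoters over several equal genome doses.

How large could the bias be? With a fraction f of genomes in late particles of relative potency r, output is scaled by 1 − f(1 − r), assuming additive activity. If a tenth were late, I would lose at most a tenth of the signal. That could reverse a close ranking but could not explain a twofold gap. The potency penalty is weakly established, so I will assay the late fractions too.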